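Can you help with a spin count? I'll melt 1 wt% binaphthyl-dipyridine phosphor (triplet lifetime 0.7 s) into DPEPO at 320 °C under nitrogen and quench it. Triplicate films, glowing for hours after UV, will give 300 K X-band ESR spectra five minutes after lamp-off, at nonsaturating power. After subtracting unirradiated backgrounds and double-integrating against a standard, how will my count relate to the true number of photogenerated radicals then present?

Your phosphor's triplets also carry unpaired spins, so their lifetime is the first thing to compare with your delay. Five minutes is about 430 lifetimes, which leaves none of those made by the lamp. Recombination keeps making new ones, but each lasts 0.7 s while the radical reservoir drains over hundreds to thousands of seconds. That gives roughly one triplet per thousand stored pairs, and zero-field splitting spreads their signal far beyond the narrow radical line near g = 2. They won't affect your count.

The radicals also decay while you scan. Afterglow of this kind usually slows with time, so a sweep of about 30 seconds centred on five minutes should span a population change of several percent at most, with less error than that in the integral. Long signal averaging would bias the count low.

Your count should therefore match the radicals present at five minutes within ordinary quantitative ESR accuracy, roughly 10 to 30%, given matched geometry and correction for cavity Q. It includes both radical cations and radical anions, so halve it if you want the number of separated charge pairs. It will be lower than the population at lamp-off, since some pairs will already have recombined.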